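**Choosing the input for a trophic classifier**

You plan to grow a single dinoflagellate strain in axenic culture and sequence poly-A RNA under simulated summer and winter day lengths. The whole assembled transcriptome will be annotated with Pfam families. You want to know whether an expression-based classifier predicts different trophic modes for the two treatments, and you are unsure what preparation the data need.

Most people would first run the complete Pfam profiles through the classifier, and that is right here. Extra work is needed with mixed coastal plankton, where a reference database sorts transcripts into species. There, swapping references can make a dinoflagellate's predicted seasonal switch appear or vanish, so you bin twice and check pathway expression.

Your culture contains one organism, and no reference decides which transcripts belong to it. There is no binning to repeat. Prepare the profiles as the model requires, classify both treatments and report the calls as predictions.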